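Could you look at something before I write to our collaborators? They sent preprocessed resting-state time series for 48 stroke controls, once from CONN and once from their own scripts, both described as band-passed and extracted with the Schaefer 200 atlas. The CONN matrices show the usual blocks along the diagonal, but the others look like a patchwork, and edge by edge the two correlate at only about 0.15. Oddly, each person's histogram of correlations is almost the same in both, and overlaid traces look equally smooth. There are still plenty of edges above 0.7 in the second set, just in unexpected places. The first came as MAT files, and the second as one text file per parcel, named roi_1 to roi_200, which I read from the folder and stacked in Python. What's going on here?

The parcels were most likely stacked in the wrong order. Sorting filenames as text gives roi_1, roi_10, roi_100, roi_101 and so on, while glob and os.listdir guarantee no order at all. Shuffling parcels scatters the network blocks but preserves the correlation values, hence the matching histograms.

Check this before writing:

1. Print the filenames in the order you loaded them. If they're out of sequence, build the names from range(1, 201), keeping any extension, and restack. The blocks should return and agreement should rise sharply.

2. If the order was right or the patchwork remains, the two sets may number parcels differently. Schaefer's 7-network and 17-network versions contain the same parcels in different orders. For one person, correlate every CONN time series with every text-file series, after matching the volumes. Each parcel should have a clear best partner, and the mapping should repeat in a second person. Confirm it against the atlas labels, then reorder.

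3. If no consistent mapping appears, check that subject IDs match, then ask for their exact atlas file, label table and extraction script.

Once the order is fixed, expect some remaining disagreement from differences in denoising. Compare only the upper triangles, and save the parcel labels with each array so the order stays traceable.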